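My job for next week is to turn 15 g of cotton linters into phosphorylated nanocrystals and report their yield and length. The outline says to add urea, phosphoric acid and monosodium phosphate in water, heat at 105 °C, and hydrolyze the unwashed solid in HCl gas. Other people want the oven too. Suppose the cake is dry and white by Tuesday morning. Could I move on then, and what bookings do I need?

First I must secure the oven for a full 72 hours. If I cut the cure short, the unwashed cotton will go black almost as soon as the gas reaches it, even at room temperature, and I cannot undo that. Three days at 105 °C avoids it.

Tuesday's white cake would tell me little. Urea is white too, and it breaks down slowly at this temperature, with the mixture losing mass for two days or more. Leftover urea or its breakdown products probably cause the blackening, although extra moisture might instead absorb HCl fast enough to char the cotton. My schedule is the same either way.

I'll use 0.5 mol of phosphoric acid, 0.5 mol of monosodium phosphate and 4.7 mol of urea per mole of anhydroglucose, and vent the oven. I expect a slightly brown surface over a colorless interior, which will darken only a little in the acid. Then I'll blend, let the mixture pick up ambient moisture to about 6.5 wt%, and hydrolyze for four hours in 1.1 bar HCl.

I'm signing up for Monday noon through Thursday noon.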